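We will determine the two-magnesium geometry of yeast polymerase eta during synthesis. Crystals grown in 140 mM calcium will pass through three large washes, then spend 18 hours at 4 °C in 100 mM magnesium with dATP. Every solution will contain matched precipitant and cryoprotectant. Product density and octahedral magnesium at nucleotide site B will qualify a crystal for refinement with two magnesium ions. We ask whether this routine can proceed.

Review: Repeated transfers usually prompt concern about osmotic damage, but the matched precipitant and cryoprotectant are a reasonable guard against that.

My concern is that both acceptance criteria are indirect. They certify replacement at one location using observations of something else. Washing clears the surrounding liquid without necessarily clearing every binding pocket, and each pocket may exchange on its own schedule. Likewise, product shows that some molecules were active at some time, which leaves open what they hold when frozen.

The location left unexamined is catalytic site A. A crystal with calcium there could meet both criteria, and the reported magnesium-oxygen distances would then be too long.

This can happen in polymerase lambda, where A may hold about 70-80% calcium after a day in concentrated, calcium-free magnesium, although B has exchanged and much product has formed. The evidence is narrow and the cause unknown. Eta may exchange completely, but the proposal should establish that.

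Before proceeding, add a direct test of A. Refine calcium and magnesium as alternatives from 0.7 and 0.3, with combined occupancy at most one and B-factors comparable to the surrounding atoms, and repeat from other ratios. Collect longer-wavelength data as well. A fully exchanged site should show distances near 2.1 Å under loose restraints, no excess density as magnesium, and no anomalous peak in a map that reveals sulfur or phosphorus. Make those the acceptance criteria, and screen calcium-free growth conditions if the crystals fail them.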